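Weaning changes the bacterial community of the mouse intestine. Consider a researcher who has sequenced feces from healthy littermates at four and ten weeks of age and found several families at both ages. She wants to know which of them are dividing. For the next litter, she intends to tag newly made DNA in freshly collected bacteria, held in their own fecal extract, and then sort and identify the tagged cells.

The extract needs supplementing before it can serve as a labeling medium. Supernatant from feces diluted tenfold in buffer produces essentially no EdU-positive cells over three hours. It probably fails to support DNA replication, so both ages could appear inactive whatever was happening in the animals.

The researcher should blend it with an equal volume of reduced brain heart infusion broth containing hemin. Labeling then approaches that in broth alone. Washed cells are diluted 1:10 into this blend and held anaerobically at 37°C for three hours with 20 µM EdU, a thymidine analogue. They are then fixed, clicked to a fluorescent azide, counterstained and sorted, with a clicked no-EdU sample defining background.

Support for this ratio is limited to one laboratory's healthy mice. She can check it at each age with 0, 25, 50, 75 and 100% broth, choosing the lowest proportion that matches pure broth at both.

Taxa enriched relative to the whole incubated community have replication potential in that blend. Their growth inside the young or adult gut remains unmeasured.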